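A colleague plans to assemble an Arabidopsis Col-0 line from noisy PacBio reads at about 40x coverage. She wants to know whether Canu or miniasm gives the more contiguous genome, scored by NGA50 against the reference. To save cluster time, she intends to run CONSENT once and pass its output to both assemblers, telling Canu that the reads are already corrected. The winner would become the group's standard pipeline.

The Canu arm needs to change before this runs. On Arabidopsis reads like these, substituting CONSENT for Canu's own correction lowers NGA50 more than tenfold and loses about a third of the assembly. Miniasm copes far better with the same input, so the plan would badly understate what Canu can do. She is choosing a complete pipeline, and each assembler needs its own decision about correction.

First, she should give Canu the raw reads and let all its stages run. In current versions, the command is `canu -p col0 -d canu_raw genomeSize=135m -pacbio raw.fastq.gz`. This is the change that matters most.

Second, she should keep CONSENT followed by miniasm as a candidate. On real Arabidopsis reads, it can beat even a properly run Canu on NGA50.

Third, she should add a miniasm assembly of the raw reads, then map the reads back and polish it, for example with Racon. Many correctors fragment miniasm assemblies of Arabidopsis, although it is not established whether CONSENT does. This arm settles the question for her reads.

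Fourth, for every assembly, she should sum the lengths of all contigs, and separately of those over 50 kb, and compare both with the expected 135 Mb or so. If either is far short in the CONSENT arm, she should go back to raw reads before adjusting any parameters. Good totals rule out only a gross collapse, because a full-length assembly can still have a tenfold lower NGA50.

Fifth, she should run QUAST against the reference and record NGA50 alongside mismatch and indel rates. Accuracy belongs in the comparison because miniasm leaves read errors in its contigs until they are polished.

Finally, she should adopt whichever of the three pipelines has the highest NGA50 while meeting the group's needs for base accuracy.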